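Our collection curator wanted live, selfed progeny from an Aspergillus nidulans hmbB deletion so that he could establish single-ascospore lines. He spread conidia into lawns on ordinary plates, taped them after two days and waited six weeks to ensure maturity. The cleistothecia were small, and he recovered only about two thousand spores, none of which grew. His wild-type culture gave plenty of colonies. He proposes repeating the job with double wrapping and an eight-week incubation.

Both proposed changes are likely to work against him. This deletion stays nearly barren under tape, and also on unsealed plates of ordinary depth. It forms some full-sized cleistothecia on deep, unsealed agar, apparently because it needs only moderate oxygen restriction. Its spores also lose viability as they accumulate, leaving essentially none alive by six weeks. Wild type tolerates sealing, so its success says little about his setup.

I recommend the following procedure.

1. Fill 9 cm dishes with 40–45 mL of complete medium for the mutant and a parent with the same veA allele. Add a minimal medium set if practical.
2. Replace the lawns with spot inocula, because the useful bodies arise along free colony edges.
3. Keep the lids unsealed throughout, at 37 °C in full darkness. Avoid airtight containers and check for drying.
4. Grow taped and ordinary unsealed plates too. The recipe has limited support and the oxygen mechanism is unconfirmed, so these will show whether it helps in his dishes.
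5. Allocate separate plates to two, four and six weeks. Expect about a thousand spores per body at first, with roughly 1% alive. By week four there are about ten times more, but fewer than one in a thousand will grow. He should take his lines from these two harvests and use the last only to document yield.
6. Collect the scarce large bodies from the perimeter, recording their frequency separately from that of the miniatures.
7. Clean, measure and crush at least ten individually. Count microscopically, ignoring the reddish granular contents of defective bodies.
8. Plate 100,000 spores or more, pooling as needed. Calculate percentage viability as 100 × colonies / spores plated. The parent should be near 30% and will need diluting.

The accession record should give agar volume, closure, age and picking position. He should plan for poor germination even with these changes, since deep agar does not restore normal viability.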